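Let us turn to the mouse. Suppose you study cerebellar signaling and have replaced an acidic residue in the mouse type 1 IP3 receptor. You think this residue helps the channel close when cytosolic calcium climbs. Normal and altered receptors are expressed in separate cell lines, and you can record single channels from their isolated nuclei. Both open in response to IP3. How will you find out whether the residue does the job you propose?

Your most important decision is how much ATP goes into the pipette. You may reach for 5 mM to get lively channels. But the receptor's calcium sensitivity follows free ATP, and in a cell most ATP is bound to magnesium. Without magnesium, 5 mM saturates the receptor, and a mutant with faulty inhibition can then close just like wild type. Changing IP3 will not bring the defect back.

So work near the EC50 for ATP, roughly 150 µM for type 1. Use 100 µM Na-ATP, 1 µM IP3 and no magnesium. You lose little peak activity, but the curve slides toward higher calcium, so take your series from 0.05 µM through 30, 100 and 300 µM. Put most recordings where wild-type activity is falling. Then repeat at 5 mM ATP, buffering calcium with a chelator and measuring its free concentration in both sets.

You are looking for higher mutant open probability on the descent, with the ascent unchanged. This advice rests on one site in the human receptor, so let your two ATP conditions tell you whether the mouse behaves likewise.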